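# MITOL/March5 appears in the cytosolic fraction despite its four transmembrane segments

When locating MITOL by detergent-free fractionation, one would expect nearly all of it to pellet with mitochondria. Instead, a substantial share appears in the cytosolic fraction, even though imaging shows it on mitochondria. This happens with transiently expressed 3Flag-MITOL in HeLa cells passed through a 27-gauge needle and spun at 20,400 × g for 10 minutes.

MITOL may detach during the procedure, but that isn't proven, and it could instead sit on light membranes that this spin leaves suspended. The ATPase p97/VCP is required for MITOL to leave depolarized mitochondria in Parkin-expressing cells, but don't assume it explains this band. That relocation needs Parkin, which HeLa cells lack, and the band appears even with 10 µM of the p97 inhibitor NMS-873 in the lysis buffer.

The following approach works for tracking stably expressed or endogenously tagged MITOL from mitochondria to peroxisomes in Parkin-expressing HCT116 cells.

1. Keep NMS-873 out of the live culture, where 10 µM blocks relocation completely. You can include 10 µM in the lysis buffer, although its benefit there isn't established.
2. Homogenize with four Potter-Elvehjem strokes in 20 mM HEPES-NaOH (pH 7.5), 0.25 M sucrose, 1 mM DTT, 2 mM EGTA and EDTA-free protease inhibitors. Remove nuclei at 800 × g for 5 minutes.
3. Spin at 3,000 × g for 10 minutes, then spin the supernatant at 100,000 × g for 30 minutes. The first pellet holds mitochondria and some peroxisomes, while the second is peroxisome-rich and almost free of mitochondria. Expect about a quarter of pelleted MITOL in the second pellet, rising to roughly a third to a half after three hours of 10 µM valinomycin.
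4. Blot equal cell equivalents of both pellets and the final supernatant for MITOL, Tom20, PMP70 and LDH. This shows how much MITOL stays unpelleted, which a comparison of pellets alone misses.

Some MITOL may stay unpelleted even at 100,000 × g, though that is less certain, so don't assume complete recovery. Whether the loss affects untagged or endogenous MITOL or other membrane proteins isn't established.

The 20,400 × g protocol still detects a wholesale change in location. After depletion of the import receptor Tom70, almost all MITOL is in the cytosolic fraction and the pellet signal disappears. Immunostaining then shows it dispersed but faint, so staining could miss a partial pool.

When MITOL appears in the cytosolic fraction, don't conclude that living cells have a cytosolic pool unless imaging of intact cells supports it.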